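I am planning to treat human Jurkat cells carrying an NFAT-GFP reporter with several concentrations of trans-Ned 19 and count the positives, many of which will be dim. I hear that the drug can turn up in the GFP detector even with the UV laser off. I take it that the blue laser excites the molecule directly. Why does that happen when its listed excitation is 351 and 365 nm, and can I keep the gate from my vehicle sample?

The extra signal is real in mouse CD4+ T cells, and it appears without the UV laser. Your explanation is the leading one, but I would hold it more loosely than you do. Listed wavelengths do not describe a whole excitation spectrum, so the molecule could well be fluorescing. A drug that made the cells themselves more autofluorescent would, however, give much the same histogram.

Whether your Jurkat cells brighten on your cytometer is something to check. Grow the parental line, which has no GFP, in vehicle and in your top concentration, and process both like the reporter line. Apply the vehicle gate to each. Any extra events above it are negatives that you would have mistaken for NFAT activity.

One reasonable way to handle a shift is to expose parental cells to each concentration for the full treatment time and draw a cutoff on each, for use only on reporter cells at that concentration. Keep your vehicle gate if the parental samples agree, and draw the separate cutoffs if they do not.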